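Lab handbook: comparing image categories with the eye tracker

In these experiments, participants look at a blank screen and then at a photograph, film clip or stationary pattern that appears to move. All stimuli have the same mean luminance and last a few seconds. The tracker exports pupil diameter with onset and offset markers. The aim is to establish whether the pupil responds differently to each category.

Score the entire presentation, including its first second.

1. Average baseline-corrected diameter from onset to offset in every condition. Categories can separate by 350-500 ms, so trimming the "light reflex" can erase a brief constriction to illusions.
2. Fit diameter = a + b × time over roughly 400-650 ms and compare b within participants. Negative slopes expose dips that means conceal. Pilot these timings, since evidence is limited.
3. Include similar patterns that look stationary, matching luminance, colour, contrast and spatial frequency. Image properties could otherwise explain an apparently perceptual difference.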